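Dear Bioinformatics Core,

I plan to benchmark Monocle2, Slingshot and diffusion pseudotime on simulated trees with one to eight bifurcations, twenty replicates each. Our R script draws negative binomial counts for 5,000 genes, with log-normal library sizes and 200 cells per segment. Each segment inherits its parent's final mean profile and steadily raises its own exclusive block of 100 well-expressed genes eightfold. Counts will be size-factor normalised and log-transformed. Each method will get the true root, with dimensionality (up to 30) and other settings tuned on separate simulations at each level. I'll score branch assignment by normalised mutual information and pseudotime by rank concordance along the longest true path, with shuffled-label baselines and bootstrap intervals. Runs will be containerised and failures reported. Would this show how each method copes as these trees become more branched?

The first question is whether adding branches also weakens the signal that defines them. Eight bifurcations produce seventeen segments, requiring 1,700 exclusive genes, which fits comfortably within 5,000. Every segment retains 200 cells and an eightfold rise in 100 well-expressed genes, so neither sampling nor signal is divided more thinly as the tree grows. Inheriting the parent's final profile also keeps the junctions continuous.

Normalisation could introduce structure of its own. Raised genes accumulate along a lineage and take a growing share of the library, making unchanged genes appear to fall. However, that shift is smooth, follows true progression and should be modest beside the programmed changes. Log transformation alters the apparent speed along each segment but preserves the underlying order, which is what rank concordance measures. Library size could leave a residual trend among sparse genes, but the informative genes are well expressed and should dominate it.

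Dimension reduction deserves attention because each exclusive block adds a nearly independent direction. Forcing the largest trees into two dimensions could superimpose distinct branches and make a poor setting look like a poor method. Here, up to thirty dimensions are available for roughly seventeen directions, and tuning at each level on separate simulations avoids both that bottleneck and fitting to the test data.

The scores could also drift with tree size. Chance mutual information changes with the numbers of labels and cells, but the shuffled baselines expose this. Using one true path avoids ranking cells on unrelated branches against each other. Larger trees contain more cells, although that is a natural consequence of holding sampling density constant, and reporting failures prevents crashed runs from silently flattering a method.

None of these risks seems likely to distort the comparison materially, so the benchmark should go ahead as planned. It is reasonable to be fairly confident that it will show how each method, when tuned and given the root, copes with increasing branching in these simulated trees.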